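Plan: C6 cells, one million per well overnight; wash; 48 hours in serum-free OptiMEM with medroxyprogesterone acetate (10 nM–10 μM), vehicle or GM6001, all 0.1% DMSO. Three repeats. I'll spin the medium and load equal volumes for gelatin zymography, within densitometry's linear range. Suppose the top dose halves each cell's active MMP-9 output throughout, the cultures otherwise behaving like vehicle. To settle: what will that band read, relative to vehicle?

I picture a C6 cell settling overnight, losing its serum in the wash, and then spending two days in OptiMEM with steroid and a little DMSO. The wash removes serum gelatinases and previously secreted enzyme, so the medium starts essentially empty. Serum withdrawal slows growth, but the vehicle cells experience that too.

Could 10 μM MPA injure the cell, so that a weaker band really reflects fewer producers? To explain a halving alone, it would have to remove about half the productive cells averaged over the incubation. That would matter when interpreting an unknown result, but here the treated cultures otherwise behave like vehicle. Cell number and health are therefore matched, and equal volumes are a fair comparison.

Next I follow the secreted enzyme. It accumulates, binds inhibitors, and may partly decay or stick to surfaces. To shift the ratio, those losses would have to differ proportionally between wells, and I see little reason for that. SDS separates MMP-9 from TIMPs before it refolds in the gel, while the active form runs below the proenzyme and can be measured separately. Because output is halved throughout, there is no early period of normal secretion to dilute the effect.

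With half as much enzyme accumulating and densitometry in its linear range, I expect the active MMP-9 band at 10 μM MPA to read about 0.5 of vehicle. It will appear as a fainter clear band at the same position, with half the background-subtracted signal.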